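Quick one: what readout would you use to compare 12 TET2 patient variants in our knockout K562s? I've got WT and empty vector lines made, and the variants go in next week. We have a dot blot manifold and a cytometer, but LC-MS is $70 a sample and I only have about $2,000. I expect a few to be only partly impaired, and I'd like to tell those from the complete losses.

I'd screen by intracellular 5hmC flow, then use LC-MS to settle partial versus complete loss. Flow lets you compare variants at matched TET2 expression, whereas dot blots blur modest differences.

Fix, permeabilize, denature with 2 N HCl for about 20 minutes, neutralize, and stain for 5hmC and tagged TET2. Acid destroys GFP fluorescence and can damage epitopes, so pilot this on WT and vector now. Run three independent cultures, ideally including a catalytically dead control. If the window is poor, use twofold dilution dot blots with methylene blue normalization.

Your budget buys 28 LC-MS samples. Triplicates of WT, vector and five ambiguous variants cost $1,470, leaving money for antibodies. Freeze pellets from every harvest, and keep ascorbate consistent, since it boosts TET activity and can mask partial defects.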